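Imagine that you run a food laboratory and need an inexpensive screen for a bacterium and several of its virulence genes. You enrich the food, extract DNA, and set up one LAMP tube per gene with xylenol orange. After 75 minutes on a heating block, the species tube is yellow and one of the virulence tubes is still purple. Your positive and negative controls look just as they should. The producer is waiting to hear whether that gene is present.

Most people would report it absent, trusting the controls and a detection limit measured on purified DNA. The flaw is that none of those checks tests this primer set on a weak sample in this food. To see yellow, you need the reaction to drive its own pH from around 8.5 to less than 6.7. A struggling reaction can copy its target and never get that far. And it may be the only one in your panel that struggles.

So validate gene by gene, in the food itself. Take material free of the target and add 1, 10, 100, 1,000 or 10,000 CFU per portion, with replicates. Enrich and extract as you always do. Now get three answers: the colour, a gel of that very reaction, and buffered LAMP or qPCR on that extract. If you see a ladder from a tube that never went yellow, the indicator let you down. If only the separate assay responds, the amplification was probably poorer. Either way, flag a gene whose colour limit is worse, and watch your slow primers closely.

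Can you rescue it? Possibly. Try 90 minutes, and titrate the dye between 0.03 and 0.12 mM with weak positives, which too much dye can conceal. Verify the improvement and recheck your negative controls. Then calculate what fraction of qPCR-positive samples your colour test catches, with a confidence interval. With few positives, finding no significant difference does not demonstrate equivalence. We have little evidence on how often large gaps occur, which is why you measure your own.

Now return to the producer. If this gene matched the reference in this food, report it as not detected. If it is flagged or was never checked, retest, preferably by qPCR or buffered LAMP. A gel can expose hidden product, provided you open the tube far from your setup area, but an empty lane proves less. Without confirmation, your answer is "not detected by colour, unconfirmed".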